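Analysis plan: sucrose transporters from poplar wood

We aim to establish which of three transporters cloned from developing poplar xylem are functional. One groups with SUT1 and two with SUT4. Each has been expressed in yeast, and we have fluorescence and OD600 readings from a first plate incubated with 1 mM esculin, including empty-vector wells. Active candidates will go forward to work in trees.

No candidate will be scored inactive from this plate. SUT4 proteins tend to have low affinity, and 1 mM esculin can leave a functional one at empty-vector background.

Classification will instead rest on a series of 1, 2, 4 and 8 mM fully dissolved esculin in 25 mM citrate buffer, pH 5. After 60 minutes at 30 °C and two washes, we will divide fluorescence by OD600 and subtract the empty-vector value for the same concentration, since background can also climb.

A positive call requires reproducible separation from the vector, plus greater inhibition by 20 mM sucrose than by glucose or sorbitol. Partial inhibition will count, because sucrose is in only modest excess.

The choice of 8 mM and pH 5 rests on limited evidence from potato SUT4, and results elsewhere are mixed. The analyst must therefore verify the conditions for each poplar protein. Candidates remaining at background will be recorded as unresolved and tested with radiolabelled sucrose.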